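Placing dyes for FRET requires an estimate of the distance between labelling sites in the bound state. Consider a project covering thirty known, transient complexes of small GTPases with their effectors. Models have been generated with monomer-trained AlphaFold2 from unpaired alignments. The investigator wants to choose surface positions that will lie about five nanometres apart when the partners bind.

Distances between chains are meaningful only in correctly docked models, and interface energy identifies these more reliably than AlphaFold's confidence. Even interface pLDDT can confuse approximately right poses with wrong ones. First relieve clashes using Rosetta FastRelax, holding backbone and side chains near their original coordinates without ramping the constraints. Next obtain the REF15 cross-interface energy from InterfaceAnalyzer. Measure candidate dye separations on models scoring approximately −16 Rosetta units or less. Reports of energy's advantage are mixed, so verify it, and the threshold, on solved GTPase complexes.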